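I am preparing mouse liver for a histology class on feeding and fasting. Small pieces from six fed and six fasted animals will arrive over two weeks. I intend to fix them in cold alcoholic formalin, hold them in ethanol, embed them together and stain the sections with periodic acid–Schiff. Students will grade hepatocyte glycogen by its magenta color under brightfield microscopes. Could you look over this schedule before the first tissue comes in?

Your schedule is sound. Alcohol becomes a concern when measuring amylopectin fluorescence in Toxoplasma cysts. Those granules do not dissolve in water, and methanol fixation and storage weaken their signal, so cysts get 30 minutes in 4% paraformaldehyde followed by refrigerated phosphate-buffered saline.

Your students are looking at liver glycogen, which can leach out during aqueous storage. The customary reason for using alcohol therefore applies. Fix each piece promptly in cold alcoholic formalin, hold it in ethanol, and embed and stain the fed and fasted samples together as planned.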